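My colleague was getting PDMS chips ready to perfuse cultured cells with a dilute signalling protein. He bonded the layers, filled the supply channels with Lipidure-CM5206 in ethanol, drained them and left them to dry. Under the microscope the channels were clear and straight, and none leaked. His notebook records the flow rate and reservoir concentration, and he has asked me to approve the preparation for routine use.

The dose reaching cells is whatever leaves the reservoir minus whatever sticks along the way. Clear, straight channels say nothing about that loss, and PDMS coated from ethanol can collect protein much as plain PDMS does. Ethanol barely swells the material, so the polymer probably never gains a foothold.

I would ask him to change the solvent before approving this. He should dissolve the polymer at 0.5 wt% in 1:9 ethanol/chloroform by volume, or about 36 mg in 0.5 mL plus 4.5 mL. Temporary swelling seems to lock the chains in, and the protection outlasts ethanol washing and heat sterilisation.

Using a hood and glass and PTFE equipment, he should rehearse a brief fill on a spare, then coat only the supply channels. They must dry to stable mass and original size before sterilisation and a buffer rinse.

Because supporting data are few, he should compare both coatings with bare PDMS after three hours of 0.2 mg/mL FITC-BSA, looking for dimmer rinsed walls, and also assay his own protein in the effluent.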